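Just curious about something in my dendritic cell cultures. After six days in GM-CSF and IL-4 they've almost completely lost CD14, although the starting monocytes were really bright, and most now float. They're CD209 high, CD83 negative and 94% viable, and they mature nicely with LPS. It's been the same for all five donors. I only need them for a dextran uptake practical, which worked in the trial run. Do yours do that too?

Yes, that's just what monocyte-derived dendritic cells should do. IL-4 switches down CD14 expression, and the cells loosen from the plastic as they differentiate. High CD209, absent CD83 and a good response to LPS make yours textbook immature DCs.

For the practical, collect the floating and loosely attached cells, taking care not to discard them during feeding, and use them without LPS, since maturation reduces dextran uptake. Include a control on ice to show surface binding, and otherwise run it just as you did in the trial.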